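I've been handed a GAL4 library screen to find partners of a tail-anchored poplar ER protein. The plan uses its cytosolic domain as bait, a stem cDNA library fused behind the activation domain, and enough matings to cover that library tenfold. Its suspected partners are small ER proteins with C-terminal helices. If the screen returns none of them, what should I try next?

Undersampling would be the obvious suspect, but tenfold coverage makes more mating a poor investment. What strikes me is that one excised piece represents the natural target throughout. Such substitutes tend to attract partners less well when the original setting contributes contacts or geometry. Beads bearing a malaria coat protein need much more antibody to be engulfed than live parasites do, possibly because they lack the dense native coat. My bait lacks its anchor, so I could lose a whole class of partners and decide they don't exist.

I'd change the bait, and preferably before screening. Tail-anchored ER proteins can interact selectively in GAL4 tests while intact, and losing just one partner's anchor can end the signal. Anchored baits can also find partners in a library, but mine is untested, so I'll pilot it first. I'll fuse GAL4 domains to the N-termini of the full-length protein and a few full-length candidates, with anchor deletions alongside. If intact pairs grow while empty vectors and an unrelated tail-anchored ER control don't, I'll screen with the full-length bait.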